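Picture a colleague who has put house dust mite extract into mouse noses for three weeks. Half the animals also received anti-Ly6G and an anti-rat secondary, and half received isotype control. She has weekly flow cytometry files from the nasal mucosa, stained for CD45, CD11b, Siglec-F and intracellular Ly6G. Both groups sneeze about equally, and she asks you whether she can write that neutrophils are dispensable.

Most of you would compare total neutrophils, but that conceals which cells disappeared. Over weeks, these antibodies can keep Siglec-F+ neutrophils down while Siglec-F− neutrophils persist. So divide her Ly6G+ gate by Siglec-F. For each subset, every week, take absolute counts and calculate 100 × (1 − treated mean / matching control mean), with a confidence interval. Laboratories disagree about this pattern, so check it in her files. If one subset survived, unchanged sneezing cannot rule out its involvement, because she never tested a nose without it.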